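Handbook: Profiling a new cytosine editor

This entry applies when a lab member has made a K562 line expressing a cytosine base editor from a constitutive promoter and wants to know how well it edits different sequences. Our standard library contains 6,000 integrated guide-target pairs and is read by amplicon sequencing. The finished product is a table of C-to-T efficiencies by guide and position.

1. Make two independent infections at roughly 800 cells per construct, because repeated harvests of one flask are not replicates.
2. Take the main pellets on days 10, 14 and 17. The first week may give little signal, while waiting three weeks can lower editing and reproducibility despite ample coverage. Editor toxicity is a suspected, unproven cause.
3. Also freeze days 3, 6, 21 and 27, since a new editor's timing may differ.
4. Require 100 reads per guide in all compared samples to limit counting noise.
5. Chart average editing at positions 4–8, with correlations between infections and between days. Accept a run of agreeing days near the peak. Reject later days once editing or agreement slips, as they add bias and noise.
6. Within each infection, calculate summed edited reads / summed total reads across accepted days to gain precision.
7. Merge infections after checking correlation and mean squared differences, which expose absolute disagreement.
8. Divide by each guide's correctly paired fraction, from early guide-target sequencing, because recombination lowers apparent editing.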